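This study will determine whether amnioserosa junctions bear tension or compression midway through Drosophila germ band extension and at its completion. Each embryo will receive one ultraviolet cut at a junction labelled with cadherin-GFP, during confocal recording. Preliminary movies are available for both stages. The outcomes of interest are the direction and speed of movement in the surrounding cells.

Eligibility: The primary analysis will include only cuts verified to have spared nuclei. Nuclei often underlie junctions here, and hits correlate with outward movement, so pooling all cuts could understate compression. New embryos will therefore also carry histone-RFP. Sites will be selected from stacks taken just before firing, with clearance from all nuclei set by pilot damage. An assessor blind to direction will score hits from stacks taken afterwards.

Measurement: Particle image velocimetry will compare frames one second before and five seconds after cutting, omitting the smallest tenth of vectors. Vectors less than 90° from the direction of the cut will count as inward. We will report speed and inward fraction per embryo, alongside uncut and known tensed controls.

Outward cases: Because the nuclear link is only correlative, we will add deliberate cuts over nuclei and tabulate direction against damage at each stage. Outward cases in movies lacking histone-RFP will be listed as possibly artefactual.

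Interpretation: Local tension will be considered only where outward movement survives exclusion of hits. Compression claims will also require comparisons across junction shapes and inspection for bulging.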